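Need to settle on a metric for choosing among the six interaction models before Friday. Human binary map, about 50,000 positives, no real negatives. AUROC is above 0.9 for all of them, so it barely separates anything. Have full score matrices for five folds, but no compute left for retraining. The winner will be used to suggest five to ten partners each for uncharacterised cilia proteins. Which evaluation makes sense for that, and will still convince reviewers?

Use precision at 10 per protein, averaged across proteins, because it matches how you'll use the winner. Your existing matrices are enough.

1. For each protein with held-out partners, rank all candidates, excluding itself and its training partners. Drop self-interactions from the held-out positives too, since homodimers are comparatively easy hits that can flatter a model without supplying any partners.
2. Choose on proteins with few or no training interactions, since they resemble your uncharacterised targets. Check cilia proteins separately if there are enough.
3. Include a baseline that ranks partners by training degree, to expose models that just suggest hubs.
4. Get confidence intervals on model differences by paired bootstrap over proteins.
5. For reviewers, add recall at 10 and AUPRC over all eligible pairs of different proteins, noting that unknown positives make precision an underestimate.

Fix these rules before looking, and break ties by mean reciprocal rank. If your folds split pairs rather than proteins, say that performance on unseen proteins may be lower.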